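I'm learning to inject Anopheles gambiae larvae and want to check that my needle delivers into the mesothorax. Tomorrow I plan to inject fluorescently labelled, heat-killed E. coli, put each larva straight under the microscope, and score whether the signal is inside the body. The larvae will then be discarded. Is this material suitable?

Yes, it is. Killed cells mislead when the question is whether larval infection changes adult immunity. In this species they barely reduce loads after adult challenge, while live E. coli reduces them by roughly 60–80% and undegradable microspheres by about 60%. Such experiments need live cells, with killed ones only for comparison.

Because you are imaging immediately, your cells are just a tracer and need no lasting effect. Inject 69 nL, look for internal fluorescence beside an uninjected larva, and keep practising with the material you have.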